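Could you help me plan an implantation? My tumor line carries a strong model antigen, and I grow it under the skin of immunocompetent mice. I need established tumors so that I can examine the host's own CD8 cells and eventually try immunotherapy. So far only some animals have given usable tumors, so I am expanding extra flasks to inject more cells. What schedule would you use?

Extra cells can still be rejected by early CD8 responses. Instead, accompany inoculation with one intraperitoneal 200 µg injection of depleting anti-CD8, which can make every graft take. Your readout returns: after roughly three weeks, host CD8 cells infiltrate heavily and display exhaustion markers. This rests on one model, so try it beside an isotype control first.

For immunotherapy, treat undepleted mice too and compare CD103 on tumor-specific CD8 cells. Even temporary interference at implantation can prevent later cures with radiation plus anti-CTLA4, although beginning that pairing three weeks after anti-CD8 is untested.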